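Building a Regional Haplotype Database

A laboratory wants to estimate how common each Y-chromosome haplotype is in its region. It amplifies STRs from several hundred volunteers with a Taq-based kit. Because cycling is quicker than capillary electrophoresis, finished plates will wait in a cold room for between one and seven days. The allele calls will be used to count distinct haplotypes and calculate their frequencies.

Stabilize every plate directly after cycling, either by freezing at −20°C, by adding three volumes of formamide, or by bringing EDTA to about 3 mM. The EDTA has to bind the magnesium, and 1 mM is too little. Protection is established for only about six to ten days.

A cold room merely slows Taq. The enzyme can extend the normal A-tailed allele, N, by another untemplated base. At a vulnerable locus, N+1 may stand a fifth to a third as high as N after about five days, and on a warm bench it can take over entirely. Miscalled peaks divide one haplotype into several, inflating diversity and making matches seem rarer than they are.

Set polymerase and final extension no higher than needed to eliminate the untailed N−1 peak, since both also favor N+1.

These figures rest on limited evidence, and some kits are unaffected. Before production, size a few samples fresh, then after a week with and without stabilization. Calculate H(N+1)/[H(N) + H(N+1)] at each locus, where H is peak height. A rise confined to untreated portions points to ongoing enzyme activity. Reamplify shifted samples before counting haplotypes.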